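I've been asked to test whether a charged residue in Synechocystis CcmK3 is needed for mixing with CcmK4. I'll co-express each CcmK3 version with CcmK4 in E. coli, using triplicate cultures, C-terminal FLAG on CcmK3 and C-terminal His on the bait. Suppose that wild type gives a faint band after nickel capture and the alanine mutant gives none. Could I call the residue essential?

I'd be judging one alteration on top of two others that I had treated as invisible. Purification handles have chemistry of their own, and can use up the margin between signal and background. RNA-binding probes show this: a preinstalled capture tag can hide the real target among nonspecific catches, probably because the tag or linker sticks to RNA.

My handles would narrow that margin from the other side, by lowering the true signal. This arrangement underreports CcmK3–CcmK4 association, so even a modest defect could push the mutant below detection. And if bait recovery fell as well, the blank might say nothing about mixing. I couldn't call the residue essential.

To get an interpretable comparison, I have to choose the tag positions first. C-terminally tagged CcmK4 runs as several bands, suggesting proteolysis, and same-end tags give weaker partner signals. I'll test both CcmK3 versions, still C-terminally FLAG-tagged, against N-terminally His-tagged CcmK4, with His-tagged plus FLAG-tagged CcmK4 as a mixing control. If wild type is then clear, and the expressed mutant stays undetectable despite comparable recovery of intact bait, I can report that the substitution strongly impairs association.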